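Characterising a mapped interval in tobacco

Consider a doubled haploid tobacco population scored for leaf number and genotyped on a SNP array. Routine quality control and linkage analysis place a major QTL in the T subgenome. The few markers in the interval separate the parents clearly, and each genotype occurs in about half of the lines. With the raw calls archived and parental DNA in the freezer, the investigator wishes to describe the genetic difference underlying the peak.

The first task is to determine which copies each parent carries. Tobacco has S and T subgenomes, and a T marker can behave normally even when one parent lacks the segment, apparently because its probe detects the S homoeologue. Proceeding straight to T-specific PCR would then yield a blank that is easily mistaken for technical failure.

Retrieve the archived calls, because quality control discards the most revealing probes. Display all markers in physical order. A loss appears as a block of missing calls in one parent and the same half of the lines, sometimes interrupted by successful markers. Dispersed gaps more often reflect DNA quality or probe mismatches. Compare leaf number between lines that have and lack the block.

Next, amplify S and T together with one primer pair spanning positions at which they differ, and sequence the parental products. Paired peaks indicate both copies, while S peaks alone suggest loss of T, which long-read depth can confirm.

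How often good markers hide such losses is unknown, so each interval needs its own check. Ordinary allele comparison follows once both copies are accounted for.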